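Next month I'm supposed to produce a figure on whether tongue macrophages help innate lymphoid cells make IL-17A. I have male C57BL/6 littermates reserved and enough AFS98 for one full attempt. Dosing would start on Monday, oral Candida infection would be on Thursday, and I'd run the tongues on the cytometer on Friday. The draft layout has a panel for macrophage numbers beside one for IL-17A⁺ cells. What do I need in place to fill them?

The first panel has to change. By Friday, blockade will have depleted Langerin⁺ dendritic cells, with no clear drop in total Langerin⁻ macrophage-like cells. A single macrophage bar could make good dosing look like failure. I'll show three absolute counts instead: Langerin⁺ cells, Langerin⁻ residents and recruits. The first tells me whether the antibody worked.

Each count gets compared with infected littermates given isotype, because Candida alone lowers Langerin⁺ numbers and draws Ly6C⁺CCR2⁺ cells into the Langerin⁻ gate. Those newcomers may be covering for lost residents. They can also stop expressing Ly6C and CCR2, so I'll reserve uninfected mice for both antibody and isotype.

The intraperitoneal doses will be 2 mg on Monday, 0.5 mg on Wednesday and 0.5 mg on Thursday. On Friday I'll cut away the muscle, mince the tissue, and give it 45 minutes at 37°C with collagenase IV at 2.4 mg/ml, trypsin at 1 mg/ml and DNase I. There will be no gradient step. A known share of each digest goes into a tube with counting beads.

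At the cytometer, I'll take live CD45⁺CD11c⁺MHCII⁺ cells and plot Langerin against CD11b, switching to EpCAM if we later sort. The Ly6C⁻CCR2⁻ cells in each Langerin⁻ subset will be my resident estimate. I mustn't use CD64 as a macrophage label, because in healthy tongue the Zbtb46-expressing Langerin⁺ dendritic cells are bright for it too.

The second panel should show fewer IL-17A⁺ innate lymphoid cells, as blockade reduces these along with IL-17A⁺ αβ and γδ T cells. Missing IL-1β, IL-6 and IL-23 from Langerin⁺ cells is the likely reason, but macrophages could be absent, or present and not working.

My legend will say "broad depletion" if residents fall too, and "selective within the CD11c⁺MHCII⁺ gate" if they hold. Either way, I'll title the figure as an effect of CSF1R blockade and request mice for a Langerin-specific follow-up.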